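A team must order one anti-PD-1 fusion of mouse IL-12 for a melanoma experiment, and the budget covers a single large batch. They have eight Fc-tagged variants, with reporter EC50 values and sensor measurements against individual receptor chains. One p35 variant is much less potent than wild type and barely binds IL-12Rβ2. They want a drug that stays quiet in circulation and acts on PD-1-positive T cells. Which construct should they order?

**1. Most people would first pick the weak p35 variant. Why could that waste the batch?**

Neither measurement shows that it has stopped binding cells. IL-12 probably attaches through p40 and IL-12Rβ1, after which p35 recruits IL-12Rβ2 to signal. An antibody can replace lost attachment, but a variant that still attaches gains little from another anchor. It may stay weak in the tumor while other cells soak it up.

**2. Which measurement should determine the shortlist?**

Measure binding to intact cells carrying both chains. Titrate wild type and all eight variants from about 10 pM to 1 µM, adjusting until wild type saturates, and detect the Fc by flow cytometry. Leave off anti-PD-1, which would dominate binding. Subtract receptor-negative background and confirm on activated T cells. Keep variants that have largely lost cell binding yet signal at high concentrations, looking first at the p40 interface. Deprioritize weak variants that stain normally.

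**3. What should be checked before ordering?**

The rule rests on few IL-12 designs and an inferred mechanism, so test small preparations directly. Run matched anti-PD-1 and irrelevant-antibody fusions on reporters with and without PD-1, using dilutions that span wild-type and untargeted mutant potency. Calculate rescue as EC50(control fusion) / EC50(targeted fusion). It should be well above one, vanish without PD-1, and shrink as free blocking antibody increases.

Next, mix equal numbers of dye-labeled PD-1-positive and unlabeled PD-1-knockout activated T cells. After 30 minutes of treatment, the targeted fusion should raise phospho-STAT4 above the control fusion only in labeled cells. Finally, count PD-1 and IL-12 receptors with calibration beads and saturating antibodies, checking that the reporters' ratio resembles that of tumor-infiltrating T cells. Order a construct that passes these checks.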